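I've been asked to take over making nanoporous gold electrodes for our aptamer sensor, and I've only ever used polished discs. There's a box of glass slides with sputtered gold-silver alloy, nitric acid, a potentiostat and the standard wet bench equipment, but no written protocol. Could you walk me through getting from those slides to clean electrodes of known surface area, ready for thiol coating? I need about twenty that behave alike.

You dissolve the silver in nitric acid, rinse, and measure the area electrochemically. First confirm the slides have an adhesion layer, ideally chromium under plain gold, or the film may lift. Take two through everything before committing the batch.

Rinse with ethanol and water, then dry completely. In a fume hood, away from solvents, immerse in 65 to 70% nitric acid at room temperature, starting with 15 minutes for films a few hundred nanometers thick. They should turn coppery brown. Longer or warmer etching coarsens the pores, improving aptamer access but costing area. Soak in three changes of deionized water. Avoid sonication and piranha, which can damage the film.

Mask a fixed area with punched polyimide tape. Cycle in 0.5 M sulfuric acid from about 0 to 1.5 V versus Ag/AgCl at 100 mV/s, using a double junction to exclude chloride. Give each the same ten or so cycles, since cycling also coarsens pores. Divide the charge under the oxide reduction peak near 0.9 V by 390 µC/cm² to get the real area.

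For twenty alike, etch about thirty together from one sputtering run and keep those within 10% of the median area. Store them in water, and do the cycling just before thiol coating. If the films crack or peel, try acid diluted 1:1 for longer.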